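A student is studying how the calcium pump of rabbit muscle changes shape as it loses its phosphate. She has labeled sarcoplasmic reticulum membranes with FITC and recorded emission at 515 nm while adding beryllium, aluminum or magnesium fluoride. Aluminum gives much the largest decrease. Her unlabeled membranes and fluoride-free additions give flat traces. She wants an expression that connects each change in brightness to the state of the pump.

Write F/F₀ = C × Q, where C represents conformation and Q represents nonspecific quenching. Brightness reports C only when Q is near one. Aluminum fluoride can push Q far lower, leaving two unknowns. Her controls lack either dye or complex, so neither tests Q.

It follows that she should study the aluminum state structurally. For beryllium and magnesium fluoride, she should compare 100 × (F − F₀)/F₀ with true E2P, formed using 5 mM each of MgCl₂ and phosphate. The evidence comes from the gastric pump, so she should also test each mixture on denatured labeled membranes.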